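If you record from brain slices, you naturally assume that a generous dose helps a peptide reach the neurons. But nanomolar endothelin-1 also constricts the slice's blood vessels. The recording becomes unstable and spikes disappear, probably because the tissue shifts, and you think you have discovered powerful inhibition.

Now take an anatomist who uses a vector to make a nerve pathway produce a harmful protein. The protein appears in the next neurons along, apparently by transfer. Possibly, though, the dying endings have spilled the vector. In each case the intervention disturbs the preparation itself, and the disturbance gets read as biology.

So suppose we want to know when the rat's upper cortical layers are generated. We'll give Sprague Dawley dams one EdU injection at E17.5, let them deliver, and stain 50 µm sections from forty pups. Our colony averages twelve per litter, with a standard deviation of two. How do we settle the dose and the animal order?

Notice that whatever we inject, the preparation has to live with for days. Push an exposure too far and you lose the thing your measurement rests on. For the physiologist that was a steady slice, for the anatomist intact endings, and for us it's surviving embryos. Our error would show up as missing pups, and we'd be tempted to complain to the supplier.

No analogy gives you the limit, so here it is. Above about 25 mg/kg, a single EdU injection can shrink rat litters, probably by damaging cells that keep dividing. Don't borrow BrdU's 50 mg/kg. Start at 25, where labelling is clear and litters are close to normal, so four pregnant dams should cover forty pups. Stagger them and count the first births. If you see small litters and strong staining, head towards 10 mg/kg before you order another dam.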